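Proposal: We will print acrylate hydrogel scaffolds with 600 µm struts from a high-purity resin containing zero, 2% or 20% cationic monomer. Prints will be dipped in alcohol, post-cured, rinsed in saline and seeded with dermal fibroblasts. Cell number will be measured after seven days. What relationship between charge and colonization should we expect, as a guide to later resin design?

Review: These objects are formed by a reaction throughout their volume, but cleaned mainly at the surface. Unreacted material inside such a solid can seep out during an experiment. Where the ingredient being varied counteracts that seepage, its dose response looks steeper than it would in a clean sample.

I would thus not be surprised by poor growth at zero and 2%, and good growth at 20%. Part of that rise might reflect uncured resin in the struts, steering later designs toward needlessly high charge.

I cannot predict this firmly for fibroblasts on printed acrylates. The concern comes from glioblastoma cells on rinsed thiol–acrylate gels, where high charge masks an inhibition that is probably due to residues and survives prepolymer purification. There, dialyzing finished gels can abolish a more than tenfold advantage. The applicants should dialyze half the prints of each resin against excess water for several days, with daily changes, keeping alcohol exposure equal and seeding all together. If removable material is inflating the trend, the low-charge scaffolds should improve most and the curve should flatten. Resin design should wait for that comparison.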